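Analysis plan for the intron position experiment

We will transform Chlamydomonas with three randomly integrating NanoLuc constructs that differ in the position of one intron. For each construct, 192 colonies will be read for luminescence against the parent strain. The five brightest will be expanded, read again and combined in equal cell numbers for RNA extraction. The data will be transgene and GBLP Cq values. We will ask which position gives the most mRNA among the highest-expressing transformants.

The standard analysis compares pools by relative Cq, which can overlook construct differences when the RNA comes from unscreened, largely non-expressing colonies. Our pools will contain confirmed top clones from screens of identical size, and our question is about such clones. We will therefore apply the standard analysis unchanged.

RNA will be treated with DNase, and transgene signal must lie well clear of the routine parental and no-reverse-transcriptase controls. After averaging technical replicates, we will subtract GBLP Cq from transgene Cq to give each pool's ΔCq. The construct with the intron nearest the promoter will serve as the control. Subtracting its ΔCq from each of the others gives ΔΔCq, and relative abundance will be expressed as 2^(−ΔΔCq).

The proportion of clones that express is not consistent across laboratories or constructs, so we will tabulate our own from the luminescence readings already collected. It will appear in a separate column from the fold changes.

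We will rank the three positions by relative abundance and report the ranking as applying to each construct's highest expressers.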